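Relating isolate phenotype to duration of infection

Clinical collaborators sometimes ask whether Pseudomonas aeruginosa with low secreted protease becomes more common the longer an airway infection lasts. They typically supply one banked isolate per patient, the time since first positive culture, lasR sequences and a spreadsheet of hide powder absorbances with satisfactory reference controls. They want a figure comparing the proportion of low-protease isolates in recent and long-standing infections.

1. Reclassify the isolates on casein and elastin before calculating proportions. Hide powder can miss deficient clinical strains even when reference controls pass, which could flatten a real trend. Its error rate is unknown, so the spreadsheet cannot simply be corrected.
2. Prepare replicate filtrates at equal harvest OD600 equivalents, so that growth differences do not mimic protease loss.
3. Put 30 µL on a 6 mm disk on skim milk agar for 16 hours at 37°C. Clearing beyond the disk reflects several LasR-regulated enzymes.
4. Shake 100 µL with 10 mg of Elastin-Congo Red in 900 µL of 100 mM Tris, 1 mM CaCl₂, pH 7.5, for 6–18 hours at 37°C. Centrifuge and read blank-corrected A495, which mainly reports LasB.
5. Calibrate with wild-type dilutions, because zones are not proportional to activity. Set cutoffs between proficient and deficient controls while blinded to genotype and duration.
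6. Count isolates low in both assays as reduced, even with normal hide values. Repeat split results and list persistent ones separately. For each duration group, plot the reduced count divided by the number tested.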